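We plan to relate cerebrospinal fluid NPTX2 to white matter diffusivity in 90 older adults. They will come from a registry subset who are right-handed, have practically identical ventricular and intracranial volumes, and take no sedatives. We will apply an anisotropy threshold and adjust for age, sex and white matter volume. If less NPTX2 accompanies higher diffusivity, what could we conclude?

This resembles comparisons in which anatomy contributes to a score and is mistaken for the property under study. A wheat leaf's two faces, for example, can give different water readings, probably through structure or composition. In a typical older cohort, larger ventricles may both dilute proteins and inflate diffusivity, yielding a negative slope despite these safeguards. Each protein then needs refitting with head-size-adjusted ventricular volume.

That explanation requires ventricular size to differ between participants. Here both it and head size are effectively constant, so they cannot sort people into low-protein and high-protein groups. Fit the planned model without a ventricular term, and report the coefficient with its confidence interval. A negative slope would support an association between NPTX2 and diffusivity among adults with ventricles of this size.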